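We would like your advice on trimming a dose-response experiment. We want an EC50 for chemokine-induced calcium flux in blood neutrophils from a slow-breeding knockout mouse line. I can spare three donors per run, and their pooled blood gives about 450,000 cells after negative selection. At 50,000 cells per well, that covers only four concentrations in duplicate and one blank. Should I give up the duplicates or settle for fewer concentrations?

Try recovering more cells before sacrificing either. Negative selection probably discards neutrophils that have platelets bound to them, which is common in mouse blood and is not cured by slow spins.

With approval, pilot depleting the donors' platelets using intravenous anti-GPIbα, about 2 µg/g, the day before bleeding. Confirm a fall exceeding 90%. Compare the fraction of neutrophils recovered, activation markers and calcium responses with isotype-treated controls, because the benefit is not firmly established. If yield roughly doubles and the cells behave normally, three donors will cover eight concentrations in duplicate.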